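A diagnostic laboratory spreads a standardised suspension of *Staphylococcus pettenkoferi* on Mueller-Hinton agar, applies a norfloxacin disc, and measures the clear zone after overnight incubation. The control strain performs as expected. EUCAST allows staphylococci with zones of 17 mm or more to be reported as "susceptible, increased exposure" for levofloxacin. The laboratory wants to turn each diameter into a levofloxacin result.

Drug concentration falls with distance from the disc, and growth stops where it becomes inhibitory. Mutations in gyrA and parC let bacteria tolerate more fluoroquinolone, so the zone shrinks.

Let U be the species' usual diameter and L the loss caused by resistance. The observed zone is Z = U − L. The screen detects resistance only when Z < 17 mm, which requires L > U − 17.

For *S. pettenkoferi*, U is about 36 mm, so the loss must exceed 19 mm. Yet levofloxacin resistance may remove only 11–14 mm, leaving a passing zone of 22–25 mm on a technically perfect plate.

Therefore, compare Z with U as well as with the cutoff. When a passing zone is below about 30 mm, withhold the inference and measure the levofloxacin minimum inhibitory concentration (MIC). EUCAST version 15 classes values above 1 mg/L as resistant. Once a second method confirms this, it overrides the disc.

Normal zones vary, so shrinkage alone proves nothing. The 30 mm trigger has slender support and should be checked against local zone and MIC pairs for this species.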